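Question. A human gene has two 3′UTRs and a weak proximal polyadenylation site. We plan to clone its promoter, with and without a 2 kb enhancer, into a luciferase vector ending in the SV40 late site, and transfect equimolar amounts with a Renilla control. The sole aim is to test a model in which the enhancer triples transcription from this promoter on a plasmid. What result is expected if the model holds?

Model answer. The larger plasmid would supply fewer copies per microgram, but equimolar dosing removes that concern.

The vector does substitute a very efficient part for an inefficient one, which conceals any improvement at that step. Some enhancers increase cleavage at weak polyadenylation sites, and they can appear inactive when SV40 is already processing nearly every transcript. This enhancer might well have such an effect.

To mislead us, however, the concealed step must bear on the claim being tested, and this claim concerns transcription alone. Nearly complete processing in both plasmids is just what lets light output track transcription. Run the standard pair as planned, and expect about three times the normalized activity with the enhancer.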